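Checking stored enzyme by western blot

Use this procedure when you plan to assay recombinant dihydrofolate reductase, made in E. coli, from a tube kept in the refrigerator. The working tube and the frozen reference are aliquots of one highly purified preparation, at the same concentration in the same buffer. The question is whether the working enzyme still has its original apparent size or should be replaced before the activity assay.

1. Use the frozen aliquot directly as the size reference. A pure standard can mislead when the test sample is whole-cell lysate: the E. coli protein CfaB, for example, runs higher in lysate than when purified, so its standard is mixed into CfaB-negative lysate. Here both tubes hold the same purified preparation, and there is no difference in cell material or buffer to account for.
2. Take equal volumes from the two tubes, mix each 1:1 with 2x Laemmli buffer, and heat them together. This keeps salt, detergent and protein load alike.
3. Load equal volumes in neighbouring wells beside a ladder, because small differences are easiest to see between adjacent lanes.
4. Transfer, probe and compare the bands directly. With the samples alike in composition, a shifted or additional band points to a change in the protein, and new lower bands suggest degradation.
5. Replace the working tube if its pattern differs from the reference. When the patterns match, record the apparent size as unchanged and proceed to the activity assay.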